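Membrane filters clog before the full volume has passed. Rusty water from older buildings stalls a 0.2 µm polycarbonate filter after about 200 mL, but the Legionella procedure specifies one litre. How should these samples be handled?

Split the litre across several membranes and pool them, which ISO 11731 accommodates.

1. Shake the sample, then let the rust settle briefly so the clearer water goes through first.
2. Change membranes as soon as flow slows. Filter the sediment and a sterile bottle rinse last, since deposits carry Legionella.
3. Pool all membranes in 5 to 10 mL of diluent and vortex with sterile glass beads for at least two minutes.
4. Plate untreated, heat-treated and acid-treated portions, calculating from the actual volumes.

For very heavy deposits, centrifuge at about 3,000 g for 30 minutes in sealed buckets and resuspend the pellet, verifying recovery before routine use. If you can only process part of the sample, report that volume and the raised detection limit, which is fivefold higher at 200 mL.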